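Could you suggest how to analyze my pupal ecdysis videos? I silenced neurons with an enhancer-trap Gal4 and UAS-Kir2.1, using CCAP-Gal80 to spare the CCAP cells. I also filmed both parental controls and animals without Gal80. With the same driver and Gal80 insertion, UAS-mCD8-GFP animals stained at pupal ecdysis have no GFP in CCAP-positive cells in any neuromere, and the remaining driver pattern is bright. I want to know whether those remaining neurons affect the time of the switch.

Keep your genotype and make the standard comparison. A Gal80 line causes trouble when it supplies too little repressor for a particular driver. That happens with CCAP-Gal80 and MIP-Gal4 in abdominal neuromeres 1–4, where a bursicon Gal80 works better. Your staining already shows suppression of your own driver, in all the relevant cells, at the age you score, so you have no reason to change lines.

1. Code the videos so that the scorer cannot identify the genotype.
2. For each animal, subtract the time pre-ecdysis starts from the time ecdysis starts.
3. Keep animals that never switch in the analysis, censored at the end of their recordings, and report how many there are.
4. Compare the Gal80 group with each parental control, giving the timing difference and its confidence interval.
5. Use the group without Gal80 to see what silencing the full pattern adds.

If the Gal80 animals differ from both parental controls in the same direction, you can conclude that the driver's CCAP-negative cells influence the timing.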